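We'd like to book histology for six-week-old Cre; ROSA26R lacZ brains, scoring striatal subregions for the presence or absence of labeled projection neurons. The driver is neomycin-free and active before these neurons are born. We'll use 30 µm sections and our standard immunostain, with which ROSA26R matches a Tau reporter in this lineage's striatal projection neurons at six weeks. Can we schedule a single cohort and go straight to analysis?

Weak or late recombination would be the first concern, but your driver's construction and timing address it. You will also be interpreting empty areas, which goes wrong if descendants are present but don't display their inherited label. ROSA26R appears to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages, for unknown reasons. Because results differ from lab to lab, anyone relying on a blank should check it against a neuronal reporter.

For your mice, that comparison already exists, and it covers the same lineage, cell type, age and stain. Another Tau cohort would only answer the question again. Go ahead and book the single ROSA26R cohort with your usual immunostain. We'll score the subregions as planned, reporting each as containing labeled projection neurons or having none detected under these conditions.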